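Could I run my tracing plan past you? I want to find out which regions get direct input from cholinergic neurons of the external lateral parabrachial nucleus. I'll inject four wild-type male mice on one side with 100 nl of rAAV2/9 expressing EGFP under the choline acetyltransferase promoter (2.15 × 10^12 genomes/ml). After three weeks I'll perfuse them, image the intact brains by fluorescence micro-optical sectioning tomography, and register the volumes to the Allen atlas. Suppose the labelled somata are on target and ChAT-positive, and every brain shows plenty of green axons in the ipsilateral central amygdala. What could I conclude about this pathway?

My first question would be whose axons these are, since a short ChAT promoter in an AAV can be active in other neurons, and there are cholinergic groups nearby. But your labelled somata are on target and ChAT-positive, which deals with that. AAV2/9 at this dose should mainly fill the neurons it infects, with little reason to expect enough transsynaptic spread to produce a dense field of axons.

Could the fibres just be passing through? The central amygdala is a well-established destination for external lateral parabrachial neurons, so that seems unlikely, and your imaging should let you see branching arbors and varicosities there. Finding the same pattern in all four brains is good evidence for a qualitative anatomical claim. Whether the axons release acetylcholine, and onto which cells, would be a separate question for optogenetic slice recording.

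So I'd conclude that, in male mice, cholinergic neurons of the external lateral parabrachial nucleus send a direct projection to the ipsilateral central amygdala, making it a very likely recipient of their synaptic input.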